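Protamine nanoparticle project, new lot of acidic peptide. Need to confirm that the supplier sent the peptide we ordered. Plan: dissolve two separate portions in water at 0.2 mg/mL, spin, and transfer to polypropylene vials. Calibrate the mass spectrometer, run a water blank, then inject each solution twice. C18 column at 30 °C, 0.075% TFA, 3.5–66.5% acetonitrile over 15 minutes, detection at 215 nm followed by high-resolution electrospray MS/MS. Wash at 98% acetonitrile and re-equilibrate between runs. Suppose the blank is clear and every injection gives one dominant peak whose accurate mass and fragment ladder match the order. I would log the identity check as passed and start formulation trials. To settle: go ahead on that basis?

Let's ask how the wrong material could give us a clear blank, one dominant peak and a matching spectrum. The instrument never sees what we leave behind in the spin, and an acidic peptide can dissolve poorly in unbuffered water, especially if residual TFA pulls the pH toward its isoelectric point. That would matter if we were reporting concentration. It cannot create the ordered sequence in the supernatant, though, and for the lot to be mostly something else, both portions would need to contain the right peptide alongside a larger amount of an insoluble wrong one. That seems remote.

Next we have the chromatography. TFA suppresses electrospray, and a very polar peptide might run through C18 with the salts. But the acid protonates the carboxyl groups and helps retention, and an accurate mass with a readable ladder means we had enough signal. Carryover from an older lot could imitate a match, but the clear blank and a dominant UV peak in all four injections, with washes between, argue strongly against it.

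That leaves differences that preserve mass. Routine fragmentation generally won't distinguish leucine from isoleucine, D from L residues, or aspartate from isoaspartate. The last is relevant to an acidic sequence, but it usually arises as a partial side product, and nothing here suggests that an isomer has replaced the whole lot. We also haven't measured counterion or water content, which could shift the true charge ratio with protamine. Those affect how much peptide is in a weighed milligram, and an identity entry makes no claim about that.

I would go ahead as planned, log the identity check as passed and start formulation trials. With intact mass and sequence fragments agreeing across two separate portions, I am confident that the risk of having the wrong peptide is low.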